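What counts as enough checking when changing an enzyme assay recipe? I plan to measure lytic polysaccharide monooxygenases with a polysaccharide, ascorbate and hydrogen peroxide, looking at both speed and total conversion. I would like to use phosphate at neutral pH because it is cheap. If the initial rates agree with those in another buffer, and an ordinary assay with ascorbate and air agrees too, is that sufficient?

No, because both checks can miss slowed copper reduction, and an initial rate does not measure lifetime. In the fungal enzyme NcAA9C at pH 7.0, phosphate slows reduction about tenfold relative to MOPS and hastens inactivation on xyloglucan, while the initial rate stays normal. One reduction supports several cleavages, so output barely changes until re-reduction becomes limiting. The bacterial SmAA10A is little affected, so assume neither safety nor harm for other enzymes.

To qualify phosphate, compare it with MOPS, both at 50 mM and the same pH:

1. Measure reduction by anaerobic stopped-flow fluorescence with 10–200 µM ascorbate.
2. Measure the initial rate by peroxide electrode with 0.1 M KCl. Start from 50 nM enzyme, 4 g/L polysaccharide, 100 µM H2O2 and 100 µM ascorbate, and adapt the loadings.
3. Let that curve run to its end. If it flattens early, add fresh enzyme, which restarts consumption when inactivation is the cause.

MOPS should not be assumed inert either, but it is the sensible default. Run your assays in it, and move an enzyme to phosphate only after it matches on all three readouts.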